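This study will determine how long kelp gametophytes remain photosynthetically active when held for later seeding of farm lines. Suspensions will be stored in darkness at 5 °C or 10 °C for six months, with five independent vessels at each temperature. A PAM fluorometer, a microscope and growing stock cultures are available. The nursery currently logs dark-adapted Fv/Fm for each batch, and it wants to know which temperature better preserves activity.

The primary outcome will be electron transport measured by rapid light curve. Fv/Fm will be secondary, because it describes the potential efficiency of the remaining photosystem II without testing sustained flow under light. After long storage it can remain around 0.5 even when transport is undetectable, and close agreement among replicates does not guard against this. Evidence for the mismatch is limited and may not extend to kelp, so we will plot both measures together over time.

Every vessel will be sampled on day zero, weekly for six weeks and fortnightly thereafter.

1. We will dark-adapt an aliquot for fifteen minutes and obtain Fv/Fm = (Fm − Fo)/Fm from its minimum and maximum fluorescence.
2. That aliquot will receive nine ascending light steps of 20 seconds, with the range chosen beforehand to saturate fresh stock.
3. At each irradiance E, we will record steady fluorescence F and saturated fluorescence Fm′. The yield is Y = (Fm′ − F)/Fm′, and relative transport is rETR = 0.5 × Y × E, assuming equal division of light between photosystems.
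4. Measurable responses will be fitted to rETR = E/(aE² + bE + c). The maximum, 1/(b + 2√(ac)), will be expressed as a fraction of that vessel's initial value.
5. Absent responses will be left unfitted and scored as undetectable, provided that a filtered blank and growing stock read as expected.
6. We will count pigmented and unpigmented cells, noting collapse and chytrids. These counts are supporting evidence only, since pigment can outlast transport.

A vessel will be classed as active only when transport is measurable. We will report its last active date and compare photophysiology between temperatures only on dates when both show transport. If a curve is missing, any Fv/Fm signal will be reported as detectable variable fluorescence with activity unestablished.

Unresponsive material will return to nursery conditions for two weeks of repeated curves before we draw conclusions about dormancy or death.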